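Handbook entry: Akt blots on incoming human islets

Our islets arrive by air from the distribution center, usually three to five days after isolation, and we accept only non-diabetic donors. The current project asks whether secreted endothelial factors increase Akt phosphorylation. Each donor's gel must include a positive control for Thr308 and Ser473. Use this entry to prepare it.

1. Rest islets overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose, allowing recovery from travel.
2. Transfer 150 into 1 mL per condition to keep samples comparable.
3. **Give MSDC-0160 together with 100 ng/mL IGF-1 for 90 minutes at 37°C.** Ligand alone often fails because chronic mTOR/S6K1 feedback impairs IRS proteins below the receptor. The sensitizer eases this feedback.
4. Initially test 10, 20 and 50 µM, and adopt the lowest that raises both sites. Exclude lithium, which can prevent rescue.
5. Include vehicle and each agent separately to reveal their contributions. Test endothelial factors with and without IGF-1, since sensitizers can appear inactive alone.
6. Rinse cold and sonicate in lysis buffer with phosphatase and protease inhibitors to preserve the signal.
7. Normalize phosphoproteins to their totals, then to vehicle. The combination should raise phospho-Akt beyond IGF-1 alone. Revisit the dose unless phospho-S6 falls.
8. Verify the benefit yourself, because other groups' results are inconsistent. If starved islets respond reliably to a brief IGF-1 pulse, use that instead.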